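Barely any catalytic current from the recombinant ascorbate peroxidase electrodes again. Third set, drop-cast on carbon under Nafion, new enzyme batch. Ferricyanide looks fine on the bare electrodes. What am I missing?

I'd first check that the enzyme is active before it reaches the electrode. Recombinant ascorbate peroxidase often comes out short of heme, and ferricyanide only vouches for the bare carbon. Look for a Soret band near 403 nm at roughly twice A280, then follow activity at 290 nm with 0.5 mM ascorbate and 0.1 mM peroxide at pH 7. If heme is low, titrate in fresh hemin to about one equivalent and desalt.

If the stock is active, suspect the Nafion, whose acidity and alcohol can denature it. Dilute to about 0.5% in buffer and neutralize, or trap the enzyme under a dialysis membrane.

Next is peroxide damage, since this enzyme inactivates without a reducing substrate. Add the electron donor first and start with 10 to 50 µM fresh peroxide.

Finally, direct electron transfer is often poor on plain carbon, and Nafion repels ascorbate. Try 0.5 mM hydroquinone as a mediator at about −0.1 V versus Ag/AgCl.

Before casting another set, run that mediated test with dissolved enzyme at a bare electrode, alongside an enzyme-free control. Current from dissolved enzyme but none from the film implicates immobilization, while a film that works only with mediator has an electron transfer problem.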